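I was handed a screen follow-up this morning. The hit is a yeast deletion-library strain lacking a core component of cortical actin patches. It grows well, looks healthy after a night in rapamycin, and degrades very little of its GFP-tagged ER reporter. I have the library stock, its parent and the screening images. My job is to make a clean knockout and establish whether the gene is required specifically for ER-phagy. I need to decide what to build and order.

What bothers me is how well this strain grows. A severe patch defect should make yeast sick. Passage selects for suppressors, which could restore fitness and leave the reporter defect. If I simply repeat the screen with a new knockout, even in the same parent, I should expect too many dead cells. More culture would not rescue that, since death confounds both delivery and cleavage. I will start a degron strain now.

First I will spot the library stock, parent and fresh knockouts at permissive and high temperatures. If only the fresh ones are temperature sensitive, I will suspect suppression and plan from them, although that will not identify a mutation. The evidence for overnight death is only qualitative, so I will also count dead cells early and late in rapamycin before choosing a window.

If they die, I will remove the function acutely. That means 250 µM auxin for the degron, or 250 µM CK-666 to inhibit Arp2/3, for 90 minutes before 200 ng/mL rapamycin. I must confirm that the protein or its function is gone.

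Acute inhibition can still kill overnight, so the readout has to move earlier too. Reporter degradation is too slow for that. I will score the percentage of Atg11 puncta that colocalize with Atg40 at zero and three hours, expecting roughly a tripling in controls and a blunted rise with a defect. I need vehicle controls and auxin-treated cells without the degron.

That covers only an early step. For degradation, I will use milder mutants at 16 hours, namely myo5Δ, scs2Δ scs22Δ and osh2Δ osh3Δ, calculating free GFP over free plus fused GFP and normalizing to wild type.

Last, I will check bulk autophagy with Pho8Δ60. And if my fresh knockouts do stay alive overnight, I will keep the standard endpoint.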